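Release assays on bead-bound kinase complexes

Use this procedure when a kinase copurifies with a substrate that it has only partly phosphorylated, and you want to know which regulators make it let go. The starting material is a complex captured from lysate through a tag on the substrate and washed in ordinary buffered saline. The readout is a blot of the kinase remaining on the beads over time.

1. Preincubate half the beads with 10 µM ADP and 10 mM MgCl₂. Washing can strip bound ADP, letting ATP bypass the slow exchange that regulators may control.
2. Leave half without nucleotide, to reveal how much washing inflates basal release.
3. Do not wash again, because the pocket could empty.
4. Give each half buffer, 100 µM ATP, regulators, or ATP plus regulators. Fix the ADP:ATP ratio across preloaded reactions, since they compete.
5. Compare the halves before blaming lost partners. Regulators that seem dispensable may become necessary after preloading.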